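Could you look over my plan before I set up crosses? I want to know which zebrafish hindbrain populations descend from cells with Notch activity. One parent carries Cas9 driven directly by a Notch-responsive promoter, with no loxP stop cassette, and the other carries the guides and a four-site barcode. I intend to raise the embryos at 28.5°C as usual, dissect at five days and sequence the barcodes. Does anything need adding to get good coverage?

Your usual protocol fits this line.

The design that needs extra care is one where Notch-responsive Cas9 stays locked until heat-induced CreERT2 and 4-hydroxytamoxifen remove a stop cassette. In those zebrafish, a single heat shock leaves most brain barcodes unedited, and weak induction can be mistaken for an absence of signalling. Broad labelling there calls for an early shock followed by 16 short heat pulses.

Your construct has no cassette to remove. Cas9 is made whenever the promoter is active, so there is no recombinase step for heat or drug to improve. Pulsing would add handling without unlocking anything.

Set up the cross, keep the embryos at 28.5°C and identify those carrying both transgenes. Dissect hindbrains at five days, amplify the barcode, and calculate each fish's edited fraction as edited barcodes divided by all mappable barcodes. Process siblings lacking Cas9 alongside them as your unedited reference. Interpret the edits as a cumulative record of promoter activity up to collection, and go ahead with the crosses as planned.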